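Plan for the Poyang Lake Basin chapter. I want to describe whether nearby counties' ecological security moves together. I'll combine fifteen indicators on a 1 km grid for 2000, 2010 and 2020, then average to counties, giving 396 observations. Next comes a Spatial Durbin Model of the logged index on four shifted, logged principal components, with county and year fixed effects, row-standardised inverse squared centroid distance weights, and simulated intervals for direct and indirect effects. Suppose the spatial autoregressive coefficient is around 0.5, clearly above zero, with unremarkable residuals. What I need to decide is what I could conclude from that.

Let's ask what each step could add. Our weights ignore rivers and borders, but inverse squared distance favours close counties, which usually overlap heavily with bordering ones. Different weights could shift the coefficient and the indirect effects, but they are unlikely to manufacture 0.5 from unrelated values. Distance also suits our question about nearby counties.

Gridding can smooth information across borders if we interpolate from sparse stations. To explain the whole result, though, interpolation error would have to dominate the index's changes after county and year effects are removed. With fifteen indicators averaged over counties much larger than a grid cell, that seems unlikely unless interpolated layers carry most of the weight.

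Finally, if our components come from the same indicators as the index, their slopes partly reflect its construction and the chosen shift before logging. That limits their interpretation, but doesn't by itself make neighbours resemble each other.

We can conclude that ecological security shows positive spatial dependence: nearby counties tend to move together across these three dates, conditional on the components and fixed effects. A 1% higher weighted neighbouring index corresponds to roughly 0.5% higher locally in the model, before feedback. That answers our descriptive question, although shared weather or policy could produce it as well as causal spillover.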